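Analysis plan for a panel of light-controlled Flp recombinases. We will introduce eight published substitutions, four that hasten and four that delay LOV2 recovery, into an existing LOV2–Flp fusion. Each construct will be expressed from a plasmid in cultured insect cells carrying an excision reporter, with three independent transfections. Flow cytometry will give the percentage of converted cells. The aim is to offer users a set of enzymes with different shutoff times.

Ranking constructs by illuminated conversion alone would mistake broken cages for long-lived enzymes. Our working assumption is that both classes of substitution raise dark activity. Because the supporting evidence is sparse and inconsistent across laboratories, we will test this for every construct.

**Primary analysis.** Mutants and parent will share temperature and culture time, with and without light. We will report dark conversion first, then induction as (light − dark)/(ceiling − dark), using a measured ceiling. Leaky or unresponsive constructs go no further.

**Kinetics.** Remaining constructs will receive 10- and 60-second cycles at 10–50% illumination. We will model activation as dp/dt = kon(1 − p) − koff·p, with kon proportional to intensity (about 1/s in bright light). Assuming saturated sites, R = R0 × P(at least x of four subunits active), and induction is 1 − exp(−∫R dt). Both koff and R0 will be fitted per construct.

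**Reporting.** We will vary x, check for parental deactivation in tens of seconds, and publish koff relative to the parent. Isolated-domain values will not be substituted, as they may greatly overstate the change.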